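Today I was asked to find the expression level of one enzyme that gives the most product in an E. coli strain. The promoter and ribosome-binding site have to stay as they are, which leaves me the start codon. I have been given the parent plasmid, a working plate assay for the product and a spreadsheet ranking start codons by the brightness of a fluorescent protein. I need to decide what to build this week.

My first impulse is to pick evenly spaced codons from the spreadsheet. But those strengths belong to the fluorescent protein. On my gene they could move severalfold and swap order, canonical starts included, despite matching upstream DNA. I might discard the very codon I need.

So I will randomize all three bases of the enzyme's own start and screen for product against the parent. About 100 colonies give me a 99% chance of a hit if any three codons would serve. Then I will sequence, rebuild and retest the winners, however unpromising their spreadsheet values look.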